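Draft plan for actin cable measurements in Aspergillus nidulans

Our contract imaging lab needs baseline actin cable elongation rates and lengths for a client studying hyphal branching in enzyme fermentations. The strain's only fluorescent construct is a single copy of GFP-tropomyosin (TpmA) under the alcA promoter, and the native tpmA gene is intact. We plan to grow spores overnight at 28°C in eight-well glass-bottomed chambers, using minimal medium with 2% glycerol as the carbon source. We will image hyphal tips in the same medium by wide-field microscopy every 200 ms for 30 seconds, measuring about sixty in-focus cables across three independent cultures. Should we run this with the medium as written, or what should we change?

The part of your plan that rests most on trust is that glycerol gives a suitable amount of GFP-TpmA. Tropomyosin stabilises actin filaments and competes with severing proteins, so an excess could produce attractive cables that are unusually long and persistent. With the native gene intact, every tagged molecule adds to the normal supply, and a healthy-looking hypha would not necessarily reveal the distortion.

That argument needs substantial overexpression, however. The alcA promoter is repressed by glucose, strongly induced by ethanol or threonine, and only derepressed on glycerol. A single copy on glycerol should therefore give modest labelling, while native tropomyosin supplies functions that the fusion may perform less well. Adding inducer would increase the risk of stabilising cables, and adding glucose would risk losing the signal. There is also no second fluorescent construct whose expression needs accommodating.

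Glycerol supports slower growth than glucose, so the numbers will describe these culture conditions. That is acceptable for a baseline, and imaging in the growth medium avoids a carbon shift that could disturb polarity. Overnight growth at 28°C should provide young hyphae close to the glass, where wide-field imaging works well.

As for acquisition, a cable growing at around half a micrometre per second advances about 0.1 µm per frame, giving well-sampled displacement over several seconds. Bleaching could shorten apparent lengths, but roughly 150 exposures is an ordinary load for GFP. Restricting measurements to in-focus cables limits errors from ends leaving the plane, and three cultures allow you to see variation between preparations.

Run the plan as written, using minimal medium with 2% glycerol for both growth and imaging. I am fairly confident that it will give visible cables and a sound baseline for elongation rate and length.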